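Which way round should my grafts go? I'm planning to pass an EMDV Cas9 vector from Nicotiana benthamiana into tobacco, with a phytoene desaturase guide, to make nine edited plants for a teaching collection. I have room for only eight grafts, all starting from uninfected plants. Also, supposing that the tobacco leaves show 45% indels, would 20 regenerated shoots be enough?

Use tobacco as the rootstock in all eight. Let the N. benthamiana scions heal for seven days, then rub sap onto two leaves of each. You will get around three times the leaf editing that tobacco scions would give you.

Twenty shoots is too few. Only about half the leaf percentage carries through to regenerated plants, so 45% becomes 22–23%, or four to five plants out of 20. Grow at least 2 × 9 ÷ 0.45 = 40 shoots, and top up according to how the first 20–30 genotype.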